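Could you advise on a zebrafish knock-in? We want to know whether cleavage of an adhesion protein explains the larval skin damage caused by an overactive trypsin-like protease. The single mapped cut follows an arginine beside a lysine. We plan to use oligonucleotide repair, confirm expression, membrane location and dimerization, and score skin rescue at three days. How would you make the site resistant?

Before choosing residues, notice that your validation ends before the protein has to do anything for the animal. Early requirements are often met by molecules that fail later ones. People preparing zinc-finger proteins meet this pattern when a sample with good fluorescence and the right size recovers no DNA motif, for reasons nobody knows.

Your equivalent would be a beautifully localized protein that cannot hold skin together. The larvae would remain damaged, and you would wrongly dismiss cleavage. In one mouse adhesion protein, changing both basic residues to alanine can give null-like animals despite passing all your checks, perhaps by disturbing structure or preventing necessary cutting. In fish, that is only a suspicion.

I would change just the mapped P1 arginine to glutamine. Keep the lysine unless blots of larvae with the overactive protease show substantial remaining cleavage. To test the allele itself, compare otherwise normal homozygotes with wild types, substrate knockouts and protease knockouts for survival, skin histology and dye penetration. A defect shared with the protease knockout would suggest that some cleavage is needed. Similarity to a defective substrate knockout would make the line unsuitable for testing rescue.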